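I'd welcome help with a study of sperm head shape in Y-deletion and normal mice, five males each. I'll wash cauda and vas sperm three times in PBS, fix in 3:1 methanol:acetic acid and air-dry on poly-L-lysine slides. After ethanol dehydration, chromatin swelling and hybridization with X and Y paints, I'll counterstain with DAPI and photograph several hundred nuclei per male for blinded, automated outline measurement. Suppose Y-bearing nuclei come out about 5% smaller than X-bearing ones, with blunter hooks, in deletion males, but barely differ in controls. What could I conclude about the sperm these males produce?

I want to follow the head's outline from the animal to the photograph. Cauda and vas sperm have finished shaping their nuclei. Washing could lose some, but I see little reason for pelleting to sort X from Y by such a small size difference. Fixation and drying alter dimensions somewhat, though the chromatin remains compact and both classes share a slide.

Then comes swelling. To admit the paints, I have to loosen the disulfide-linked protamine packing that holds the nucleus in shape. The DAPI outline now reflects both the original shape and how far that nucleus expanded, and a thin hook is especially easy to distort. Is that enough to matter? A 5% difference in area is only about 2.5% in length, whereas swelling can add, roughly, tens of percent or more to area. If identical nuclei expanded 1.50-fold for X and 1.43-fold for Y, I would get the whole result.

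At first the normal males reassure me, but they only show that X and Y nuclei end up alike when chromatin is normally packaged. Y long-arm deletions disturb sex-linked gene expression in spermatids and can impair chromatin compaction. An X–Y difference in swelling confined to deletion males is therefore a credible alternative. Swelling could create, exaggerate or partly erase a shape difference, and automated measurement would faithfully record whichever occurred. The original outline has been lost before the first picture is taken.

I could conclude that X- and Y-bearing nuclei from deletion males differ after FISH processing, which suggests a real underlying difference. I could not yet say that these males produce Y sperm with smaller heads and blunter hooks. To settle that, I would stain with DAPI and photograph the fixed nuclei before swelling, record their coordinates, then hybridize and relocate the same cells. I would measure shape from the first images and use the second to assign X or Y, checking whether lost or unlabelled nuclei differ in shape. The paired images would also reveal any differential swelling directly.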